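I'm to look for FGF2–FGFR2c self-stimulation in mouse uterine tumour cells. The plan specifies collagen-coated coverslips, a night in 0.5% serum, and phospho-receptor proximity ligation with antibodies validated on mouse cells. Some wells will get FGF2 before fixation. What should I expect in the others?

Species reactivity would be anyone's first doubt, but the validation answers it.

What nags me is that the "resting" cells will just have had their environment changed. Cells don't wait for the measurement to begin before reacting. Sealing an electrode onto a cultured neuron sends out a calcium wave, so early recordings from neighbours can overstate their firing.

My disturbance is serum withdrawal, and it may push the other way. In human endometrial cancer cells it can quiet basal signalling, probably through loss of their own FGF2, while sparing the response to added ligand. I might get a convincing false negative.

Results elsewhere are mixed, so for mouse cells I have to check. I'll look for the loop in 10% serum, with a matched 16-hour arm in 0.5%, and stain unstimulated wells of each for FGF2. A real loop should give basal signal sensitive to 300 nM infigratinib, the FGFR inhibitor. I'll believe blank starved wells only if their FGF2 is preserved.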